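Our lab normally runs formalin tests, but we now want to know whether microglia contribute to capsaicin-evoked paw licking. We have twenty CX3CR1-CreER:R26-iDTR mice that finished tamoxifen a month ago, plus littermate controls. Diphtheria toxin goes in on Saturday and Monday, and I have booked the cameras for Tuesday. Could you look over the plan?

Rebook for Thursday, three days after the last dose. Despite the month's wait, the toxin also kills dorsal root ganglion macrophages, which can promote pain, so Tuesday's result would probably reflect both losses. By Thursday their numbers should be restored while spinal microglia remain scarce.

Afterwards, stain the filmed animals' cord and ganglia for Iba1 and their paw skin for F4/80. Only the cord should be depleted. Your formalin assay cannot replace this check, since macrophage loss can also reduce just the second phase. Pilot the schedule, because its support is thin and capsaicin is an extrapolation.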